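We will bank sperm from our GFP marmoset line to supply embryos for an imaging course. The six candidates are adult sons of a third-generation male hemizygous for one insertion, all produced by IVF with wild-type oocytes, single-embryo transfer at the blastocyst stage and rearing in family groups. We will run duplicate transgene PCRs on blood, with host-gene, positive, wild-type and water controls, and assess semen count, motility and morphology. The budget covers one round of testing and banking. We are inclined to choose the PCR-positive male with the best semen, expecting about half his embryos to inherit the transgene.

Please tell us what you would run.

My first worry with genotyping marmoset blood would be chimerism, since littermates exchange blood-forming cells and a noncarrier can test positive on his twin's DNA. Your single-embryo transfers remove the genetically different twin, and family rearing cannot recreate that exchange. Founder mosaicism is no concern either, because a son who inherited the insertion has carried it since fertilization. Sperm PCR would therefore add little.

You do not say where the insertion lies. If it is on the father's X, none of these sons will carry it, but your controlled PCR would reveal that before anything was banked. If it is autosomal, the chance of six negatives is only one in 64. A true positive should transmit it to about half his embryos, so your arithmetic holds.

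What the PCR cannot establish is that those embryos will be green when the students look at them. Silencing in an individual son is possible, although I would consider it a modest risk in a line maintained this long for GFP. Timing concerns me more. With wild-type oocytes there is no maternal store of GFP, so fluorescence must wait for the embryo's own genome to activate and for the promoter to become active. Early cleavage embryos could be dark even though half are carriers. That would apply equally to all six males, so further testing would not improve your choice among them. Conveniently, the IVF rounds that produced them were the same cross you intend to make, cultured to blastocyst.

I would run the blood PCRs and semen assessments as proposed and bank the positive male with the best semen. Before paying, look through the father's IVF records for the stage at which fluorescence appeared, and plan the course for that stage, or provisionally for blastocysts if it was never recorded.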